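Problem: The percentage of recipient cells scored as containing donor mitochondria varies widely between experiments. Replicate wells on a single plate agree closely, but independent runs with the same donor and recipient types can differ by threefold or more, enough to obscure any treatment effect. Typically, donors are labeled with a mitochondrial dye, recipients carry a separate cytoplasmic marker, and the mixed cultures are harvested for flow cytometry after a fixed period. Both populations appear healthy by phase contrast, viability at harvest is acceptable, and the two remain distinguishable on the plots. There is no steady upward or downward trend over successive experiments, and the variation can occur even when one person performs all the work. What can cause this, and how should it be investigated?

The likeliest cause is variation in donor dye loading and leakage between runs. Close agreement among wells points to something shared by the whole plate, which gives four main candidates, in this order.

1. Staining or washout varies. Dye age, cell number and washing change both donor brightness and dye carryover. Use single-use aliquots, fix the cell number, volume and time, and titrate down, typically to 25 to 100 nM for MitoTracker. Rinsed donors keep releasing dye that stains recipients, so a short, variable rest can change apparent transfer. Stain the day before, wash extensively, rest the attached donors in dye-free medium for a fixed interval, ideally 24 hours, and wash again at harvest.
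2. The threshold moves. Recipient signal is often a dim shoulder, so small gate or detector changes can multiply the percentage. Standardize settings with beads and set the gate by a fixed rule, such as the 99.5th percentile of recipients exposed to donor conditioned medium.
3. Density or cell state differs. Counting errors and growth alter contact and the donor to recipient ratio. Standardize source flask confluence, passage range, feeding and serum lot, and test for mycoplasma.
4. Harvesting produces variable doublets. Keep dissociation time constant, strain samples and gate singlets.

Start with the existing files. Apply consistent singlet gating, then plot percent positive against donor median fluorescence, time from staining to mixing, the harvested cell ratio and the doublet fraction. A whole recipient peak that shifts with donor brightness suggests leakage, while donor-bright positives with high pulse width suggest doublets. Movement of the negative controls implicates the instrument or autofluorescence.

Next, stain three batches of the same donors independently on one day and, after washout, plate each at two densities. Include recipients alone, filtered donor conditioned medium, a transwell and cells mixed just before acquisition. The washout needed may vary with cells and dye, so check that the medium and transwell controls match recipients alone while donors stay bright. Differences between batches implicate staining, while a density effect absent from the controls implicates contact. If everything agrees, compare separate thaws and passages.

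If the variation persists, switch to donors stably expressing a mitochondrially targeted fluorescent protein and confirm internalization by confocal imaging. Either way, put vehicle and treatment on every plate and analyze paired effects across independent runs, since treatment effects can be reproducible despite a shifting baseline.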